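A medium can supply fuel yet lack something that a response requires, making capable cells look incapable.

Isolated mouse muscle, stretched in buffer with glucose and amino acids, activates growth signals without detectably making more protein. Complete culture medium permits both responses, possibly because it is more nourishing, although the responsible ingredient is unknown.

Mouse gut bacteria incubated in diluted fecal liquid take up almost no marker of DNA copying, probably because the liquid cannot sustain replication. Mixing it equally with rich broth brings the labelling back.

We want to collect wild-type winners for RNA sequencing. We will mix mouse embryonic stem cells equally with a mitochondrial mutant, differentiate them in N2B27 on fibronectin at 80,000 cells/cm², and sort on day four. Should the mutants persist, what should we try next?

Here too a response depends on a limited bath, and a shortage could silence it.

- The buffer or fecal liquid corresponds to heavily used N2B27.
- The missing synthesis corresponds to missing elimination, leaving "winners" that never won.

Unlike those cases, scarcity here favours survival. Elimination needs proline, which represses the stress response sustaining the mutants, and dense cultures probably exhaust it. Enriching freely is unsafe, since an extra 0.5 mM kills even wild-type cells.

Try fewer cells first: about 20,000/cm², with daily medium containing 0.2 mM proline. Laboratories report mixed results, so test twofold steps either side against density-matched monocultures, and sequence where elimination is strongest and monocultures stay healthy.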